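A standard fruit fly vector is meant to keep an inserted gene silent until an activator called Gal4 arrives. Yet with several Wnt signalling genes, injected animals die without any Gal4. The promoter probably leaks a little, and these proteins are potent enough for a little to matter. More generally, a design can specify zero while the working system delivers something consequential. Keep that in mind as we turn to speech.

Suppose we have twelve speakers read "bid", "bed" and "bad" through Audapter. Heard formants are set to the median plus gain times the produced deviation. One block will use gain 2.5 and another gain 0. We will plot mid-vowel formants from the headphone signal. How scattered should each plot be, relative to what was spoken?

The formula promises a single point at gain 0, just as the vector promises silence. But real speech must be tracked and filtered, and natural deviations are small, so modest errors probably loom large in what remains. Expecting a point would overstate our control of what people hear.

The analogy cannot give you the sizes. In Audapter, gain 2.5 delivers about 2.5 times the deviation, whereas gain 0 can leave about half. Accurate magnification therefore certifies nothing about attenuation. Track microphone and headphone recordings offline, compute each speaker's heard-to-produced deviation ratio, and add a gain 1 block, which should give about 1. Choose your attenuation gain from those ratios, and describe gain 0 as partial attenuation until they show otherwise.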